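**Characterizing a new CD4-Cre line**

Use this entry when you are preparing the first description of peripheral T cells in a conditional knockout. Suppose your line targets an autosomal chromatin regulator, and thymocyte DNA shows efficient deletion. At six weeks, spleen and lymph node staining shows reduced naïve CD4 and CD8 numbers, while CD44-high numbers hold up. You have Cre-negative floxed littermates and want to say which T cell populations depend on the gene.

1. **Sort six populations at the age you are describing.** Collect naïve, CD62L−CD44+ and CD62L+CD44+ cells from both the CD4 and CD8 lineages. The counts suggest that memory cells tolerate gene loss, but cells that escaped deletion can fill those gates. This can occur in young mice, even at normal CD44-high frequencies.

2. **Run genomic PCR that distinguishes floxed from deleted alleles on every fraction.** This step decides the interpretation. Deletion in thymocytes does not establish the genotype of a peripheral subset, and unsorted T cells blur the differences between subsets.

3. **Classify each population.** Report an undeleted population as escape. Interpret a fully deleted one normally, considering altered differentiation or homeostatic expansion.

4. **Quantify mixed populations.** Try qPCR first. Calculate ΔCt as the floxed exon's Ct minus that of an unaffected locus, then subtract the ΔCt of Cre-negative floxed cells to get ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells keeping an intact copy lies between r and min(2r, 1), since a cell may keep one or both. For a hemizygous gene it is r.

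5. **Subtract undeleted cells from the counts.** Leaving them in understates the loss of mutants.

6. **If you find outgrowth, examine persistence and division separately.** Outgrowth does not tell you which is defective. Use young mice and subsets with confirmed deletion. For persistence, inject 1 mg BrdU intraperitoneally, supply 0.8 mg/mL in drinking water for 14 days, and chase for 60 days. For division, transfer 2–6 million CFSE-labeled cells intravenously into Rag-deficient hosts. Examine lymph nodes on day 2 for homing and on days 4–7 for division.

7. **Write each conclusion according to genotype.** Describe any subset lacking genotyping or validated protein staining by its surface markers only. Where escapees have taken over, state that mutant cells fail to persist or compete.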